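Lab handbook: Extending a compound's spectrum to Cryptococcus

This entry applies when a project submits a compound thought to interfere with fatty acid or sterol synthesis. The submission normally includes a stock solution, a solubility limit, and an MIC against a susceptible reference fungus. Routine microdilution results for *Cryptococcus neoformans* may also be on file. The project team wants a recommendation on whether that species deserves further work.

Always obtain an MIC in 5% CO2 before advising against the species. Routine testing uses air, which has less than a hundredth of the CO2 in tissue. Cryptococcal membranes change with CO2, and activity can be missed entirely even when every quality control passes.

1. Make two identical plates in RPMI 1640 with 165 mM MOPS, pH 7, with twofold dilutions from 0.125 to 64 µg/mL as solubility allows. Leave out serum and Tween 80, because their fatty acids can mask inhibition. Include fluconazole as a comparator for the CO2 response.
2. Seed both from a single suspension to 1,000 cells/mL in 200 µL per well, so that the inocula match. Apply gas-permeable membranes to allow exchange.
3. **Put one plate in air and the other in 5% CO2.** Hold both at 35°C for 72 hours. Check the CO2 incubator, since its usual 37°C setting would confound the comparison.
4. Record the lowest concentration giving complete visual inhibition relative to that plate's drug-free wells. Require good control growth and unchanged pH, because CO2 can slow some isolates and acidify medium.
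5. Divide each isolate's air MIC by its CO2 MIC. Accept reproducible ratios of four or more, since twofold differences are common noise. An air MIC above the range makes the ratio a lower bound.
6. For suspected desaturation inhibitors, run an oleic acid checkerboard in CO2. Rescue supports the pathway, but neither identifies the target nor disqualifies the compound.
7. Report both MICs and their conditions. Recommend follow-up when CO2 potency approaches that against the reference fungus, and deprioritize when both atmospheres are negative. Mark air-only records as unresolved.

Repeat this for every compound, because the supporting evidence is narrow and the membrane explanation is unproven. The result does not establish efficacy in infection, and clinical reports still require standard conditions.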